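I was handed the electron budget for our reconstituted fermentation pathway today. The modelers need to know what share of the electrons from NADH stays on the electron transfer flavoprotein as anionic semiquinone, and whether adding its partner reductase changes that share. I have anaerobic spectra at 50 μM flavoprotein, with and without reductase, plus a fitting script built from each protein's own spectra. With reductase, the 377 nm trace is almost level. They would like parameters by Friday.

I am tempted to enter zero for radical in the complex, but what does the script assume? It handles the absorbance lost through NADH oxidation and hydroquinone formation. It also treats bound semiquinone as looking exactly like free semiquinone. If the reductase weakens that band while promoting radical formation, I will put electrons in the wrong pool and perhaps reverse the reductase's role.

The error is ΔA/(Δε × path length). Taking 6 mM⁻¹ cm⁻¹ for semiquinone minus oxidized flavin, just 0.06 lost over 1 cm would hide 10 μM, a fifth of my protein.

First I need the optical effect by itself. I'll add dithionite anaerobically until the 377 nm peak tops out, then introduce reductase at working concentrations with no further reductant. I'll compare that spectrum with the two separate ones, summed and corrected for dilution, and time the change by stopped flow. A prompt fall without reductase reduction points to binding, provided electron paramagnetic resonance (EPR) shows no radical loss.

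Then comes the number the model actually needs. I'll freeze matched endpoints with and without reductase and count spins by EPR. Double integrals from 5–80 μM semiquinone standards will give the calibration, with everything recorded at the same nonsaturating settings. If the standards aren't fully converted, I'll need an independent spin standard. I'll run resting protein for background and reject signals much narrower than 13–15 G.

As a cross-check, radical should equal 2 × fractional decay at 650 nm × 50 μM, if all the protein first forms the hydroquinone–NAD⁺ complex and each decay yields two semiquinones. Any other acceptor needs its own entry in the budget.

This masking is known from only one pair, and binding may not explain all of it. If my spectra add up in the relevant redox states, the script stands. Meanwhile, I'll plan on sending EPR yields, with a warning that endpoints supply no rate constants.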